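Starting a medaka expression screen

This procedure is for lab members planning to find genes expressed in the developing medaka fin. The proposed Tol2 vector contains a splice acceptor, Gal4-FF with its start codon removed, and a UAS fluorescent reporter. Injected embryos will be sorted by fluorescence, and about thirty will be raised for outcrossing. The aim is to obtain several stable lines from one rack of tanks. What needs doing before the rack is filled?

The missing start codon means that Gal4 will be made as a fusion at the trapped gene's expression level. In zebrafish Tol2 traps of this kind with 14xUAS, Gal4-FF gives far fewer lines than Gal4-VP16, probably through weak reporter activation. Medaka may behave likewise.

1. Build a matching Gal4-VP16 vector as your default. Despite its reputation for toxicity, it can give very bright zebrafish lines without overt larval defects.
2. Sequence the Gal4-FF vector, so that a cloning error does not distort the comparison.
3. Inject equal amounts of each vector at the one-cell stage, with and without transposase mRNA. Embryos without transposase should be dark, showing that the signal depends on integration.
4. Image all groups at the same stage with identical settings. Compare brightness, because the mere presence of fluorescence does not guarantee lines.
5. Plan to compare carriers with noncarrier siblings if adult fins matter, because healthy larvae can develop problems later.
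6. Choose before filling the rack. If Gal4-FF is clearly dimmer, raise the Gal4-VP16 fish.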